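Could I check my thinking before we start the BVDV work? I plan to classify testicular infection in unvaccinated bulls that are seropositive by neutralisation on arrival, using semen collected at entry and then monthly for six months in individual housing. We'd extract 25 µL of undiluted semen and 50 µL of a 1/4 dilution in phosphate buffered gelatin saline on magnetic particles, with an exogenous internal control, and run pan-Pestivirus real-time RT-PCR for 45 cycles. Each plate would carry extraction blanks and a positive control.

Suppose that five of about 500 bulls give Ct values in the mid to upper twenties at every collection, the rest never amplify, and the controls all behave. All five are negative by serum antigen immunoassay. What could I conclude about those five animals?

Start with the serology. These bulls are unvaccinated and have neutralising antibody, so they have met the virus and responded to it. Together with the negative serum antigen results, that argues strongly against classical persistent infection acquired in utero, where you would expect antigen in the blood and usually no antibody. The semen signal also looks real, since clean blanks and the same five animals amplifying every time among about 500 are very hard to explain by contamination.

With 45 cycles, I do wonder whether you could be detecting leftover RNA from an ordinary acute infection shortly before arrival. For that to work, the RNA would have to last six months without being replenished. Sperm production and epididymal transit take roughly ten to eleven weeks, and the tract's fluids are continually replaced, so your sampling covers more than two full turnovers. Remnants should drift into the high thirties and disappear. Yours stay in the twenties, roughly a hundred to several thousand times above a typical detection limit. Leftover RNA could account for an early positive or two, but it cannot account for that series. Repeated fresh infections are no more plausible in immune, individually housed animals.

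So something is continuing to make viral RNA and release it into semen despite circulating antibody. That fits the testis, where the blood-testis barrier shelters virus that has been cleared from the rest of the body.

You can classify those five bulls, about 1% of the intake, as having prolonged testicular pestivirus infection, with viral RNA shed in semen for at least six months and no evidence of systemic persistent infection.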